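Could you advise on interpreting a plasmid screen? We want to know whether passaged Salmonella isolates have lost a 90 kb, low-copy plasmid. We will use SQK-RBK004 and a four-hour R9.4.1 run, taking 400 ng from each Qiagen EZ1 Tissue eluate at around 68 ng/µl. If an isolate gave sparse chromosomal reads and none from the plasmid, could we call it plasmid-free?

You would be trusting a negative from a reaction made up largely of extract. Residues from sample preparation can hold back an enzyme until a scarce target disappears. When oxidised glutathione is measured in blood, for example, solvent-extracted samples can read low, probably because traces of solvent reach the assay enzyme.

Your transposase would receive nearly 6 µl of elution buffer. If that reduced the yield, a retained plasmid could go unsampled and be scored as lost, so you could not make the call.

EZ1 eluate reportedly inhibits this kit beyond 2 µl per reaction. Sodium azide is a possible explanation, but it is unproven. Give up the 400 ng target and dilute 2 µl with 5.5 µl of water. You will have 136 ng, and about 125 ng can be enough to close a chromosome without cleanup. That doesn't guarantee plasmid detection, so include the plasmid-bearing parent and seek about 50× chromosomal coverage before interpreting an absence.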